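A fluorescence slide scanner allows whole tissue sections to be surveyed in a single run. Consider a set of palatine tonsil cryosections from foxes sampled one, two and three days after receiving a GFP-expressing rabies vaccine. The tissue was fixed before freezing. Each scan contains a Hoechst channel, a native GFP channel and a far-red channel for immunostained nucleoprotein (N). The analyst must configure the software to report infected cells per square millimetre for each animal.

The most consequential setting is the channel that defines an infected cell. Assign this role to N, and store GFP as a property of each cell.

Although the two signals agree on day 1, from day 2 some cells rich in N show no GFP. The probable reason is that N builds up in stable inclusions while soluble GFP is lost sooner. A classifier that demands GFP, alone or together with N, thus undercounts the later samples and can create or steepen a decline.

Configure the analysis as follows.

1. Select sections at regular intervals, checking that the surface epithelium, where the scattered foci lie, is intact.
2. Use scans with separately acquired channels, consistent exposures and enough resolution to show inclusions. Search for foci in the N channel.
3. Set the N threshold from unvaccinated tissue and secondary-only controls.
4. Segment nucleated cells and accept those whose cytoplasmic N exceeds the threshold.
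5. Measure GFP, and tabulate double-positive, N-only and GFP-only cells by animal and day.
6. Inspect N-only cells for inclusions, flagging debris and signal confined to phagosomes. Inspect GFP-only cells for autofluorescence or failed staining.
7. Divide the sum of double-positive and N-only cells by the whole area surveyed, including regions without foci.
8. Calculate f, the N-only count divided by the total N-positive count. Plot f and the densities from both markers against time.

A double-positive rule recovers only 1 − f of the N-positive cells. If green cells dwindle while N-positive cells hold steady, suspect loss of the reporter.

The supporting observations are few and qualitative, so f must be measured at every time point. Because N can persist, a claim that the counted cells are still producing virus requires independent evidence.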